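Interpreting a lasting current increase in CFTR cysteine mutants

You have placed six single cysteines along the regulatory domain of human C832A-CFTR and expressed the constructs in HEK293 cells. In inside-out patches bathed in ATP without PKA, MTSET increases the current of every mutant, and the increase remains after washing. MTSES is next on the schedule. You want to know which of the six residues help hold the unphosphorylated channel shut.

**Likely cause.** C832A still contains native cysteines and responds to cytoplasmic reagents on its own. Expect MTSET to raise its current two- to threefold, with or without PKA. The rise before PKA survives washing, so a lasting tripling shows neither that your cysteine was labeled nor that it matters.

**Remedy.** Cancel the MTSES run. Just 50 µM inhibits this background strongly and irreversibly, which makes normalization unreliable. Record the C832A parent first, then treat each mutant identically.

1. Record for at least three minutes in 1 mM ATP without PKA.
2. Apply 50 µM MTSET until the current levels off, and check whether more adds anything.
3. Wash out the reagent with ATP present.
4. Add 75 nM PKA and record the plateau.
5. Subtract leak, then calculate F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after subsequent PKA).

Accept a site only if its F significantly exceeds the parent's. Responsive sites can rise roughly ten- to twentyfold, although that is not a cutoff. Report A too, because small baselines make F noisy and general potentiation should roughly cancel in A.

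**Confirmation.** In fresh patches, apply MTSET after PKA. Stimulation that exceeds the parent's only before PKA supports relief of inhibition, without excluding direct stimulation. Test the native side chain with alanine, since an adduct can disturb neighbors and cysteine itself may preserve inhibition. Mimic the adduct with lysine and look for PKA-independent activity, without assuming that charge explains it. For negative charge, validate aspartate or glutamate substitutions, or a cysteine-free background shown to tolerate MTSES.

**Limits.** Evidence for these background effects is thin, and results differ between labs. Measure both on spare parent patches under your conditions. Their targets are unknown, and they may not extend to extracellular application or cysteine-free channels.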